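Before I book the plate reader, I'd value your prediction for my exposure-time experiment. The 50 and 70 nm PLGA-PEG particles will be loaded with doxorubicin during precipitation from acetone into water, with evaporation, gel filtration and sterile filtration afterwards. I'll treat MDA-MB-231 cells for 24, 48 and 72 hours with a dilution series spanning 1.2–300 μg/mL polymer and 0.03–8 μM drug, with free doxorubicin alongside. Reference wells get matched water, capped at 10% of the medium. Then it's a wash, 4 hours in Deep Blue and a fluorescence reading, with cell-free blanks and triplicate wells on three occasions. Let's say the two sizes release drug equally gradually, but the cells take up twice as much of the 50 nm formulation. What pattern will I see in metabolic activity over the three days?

Let's look at what reaches the cells besides doxorubicin. Could the polymer itself lower viability? It would have to rival micromolar doxorubicin, and PLGA-PEG is generally well tolerated at 300 μg/mL. Evaporation and gel filtration remove the acetone, and the medium buffers the little acid released over three days. Empty particles at the top dose would confirm this, but we expect a small effect.

Next we have the water, which lowers osmolarity and nutrients by at most 10%. Cells tolerate that, and our reference wells match it. Finally, doxorubicin fluoresces near the resorufin that Deep Blue produces, which could mask killing. However, we wash first, and the remaining drug is weakly fluorescent and partly quenched by DNA, so it should barely register against four hours of resorufin production.

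So we should see metabolic activity, relative to reference wells, fall with dose and exposure time: modestly at 24 hours, more at 48 and most at 72. The 50 nm particles should suppress it more at matched drug doses, most visibly mid-curve. Their IC50 should be up to roughly twofold lower, with drug released outside cells narrowing the gap. Free doxorubicin will probably act sooner, with the particles gaining ground as release continues.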